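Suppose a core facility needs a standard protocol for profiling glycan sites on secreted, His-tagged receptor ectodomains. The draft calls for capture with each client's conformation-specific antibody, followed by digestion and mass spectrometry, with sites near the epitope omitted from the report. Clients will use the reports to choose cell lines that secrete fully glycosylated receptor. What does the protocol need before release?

Omitting nearby sites may not protect clients. BG505 Env trimer shows over 20% higher occupancy at a few sites, some remote from the epitope, after PGT145 capture than after tag capture and size exclusion. If that happens because the antibody favors better-glycosylated molecules, receptor antibodies might flatter a cell line too.

For each receptor, antibody and line, divide one harvest between antibody capture and Ni-NTA plus size exclusion, and compare every site. Accept either route when they match within error. When a difference recurs in another harvest, report both values by route. Require this check before certifying any line's product as fully glycosylated.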